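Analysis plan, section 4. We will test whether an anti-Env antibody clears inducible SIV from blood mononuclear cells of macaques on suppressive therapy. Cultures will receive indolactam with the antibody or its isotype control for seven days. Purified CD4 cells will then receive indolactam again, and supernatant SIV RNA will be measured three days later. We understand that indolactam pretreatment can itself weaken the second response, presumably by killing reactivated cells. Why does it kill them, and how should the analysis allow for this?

Indolactam pretreatment lowers re-stimulated HIV RNA in blood cells from about half of treated people, but cell death is only a candidate explanation. Surviving cells could simply be less responsive, and macaque cells need not behave like human ones. We will therefore measure the drop without assigning it a mechanism.

Every experiment will include four replicated pretreatments per animal, all with antiretrovirals: vehicle, 1 μM indolactam, indolactam plus isotype, and indolactam plus anti-Env. All four will be re-stimulated with 1 μM indolactam. The antibody pair alone would not reveal a fallen baseline, which could leave little room to detect an effect.

We will report anti-Env versus isotype for every animal, grouped by whether indolactam alone reduced RNA relative to vehicle. Where the isotype signal is too weak or variable to resolve the anticipated reduction, a null will be recorded as inconclusive, and we will try more cells or replicates. For all other animals, including those with a lowered baseline, we will report the contrast as the antibody's added effect on inducible RNA under this regimen, without converting it to cells killed.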